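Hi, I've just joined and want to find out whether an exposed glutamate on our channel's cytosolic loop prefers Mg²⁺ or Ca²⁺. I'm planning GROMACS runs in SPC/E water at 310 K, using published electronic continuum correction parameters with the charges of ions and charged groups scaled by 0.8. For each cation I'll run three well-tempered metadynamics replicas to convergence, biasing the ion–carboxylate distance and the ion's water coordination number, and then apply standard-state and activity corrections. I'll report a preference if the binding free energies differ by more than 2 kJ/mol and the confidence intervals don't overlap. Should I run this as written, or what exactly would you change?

Your simulations will record how often a model ion occupies different positions near a model glutamate, once the bias is removed. Getting from there to a real preference requires adequate sampling, a sensible definition of binding, and a model that treats both ions about equally well.

Sampling is the usual worry, because Mg²⁺ holds its waters for about a microsecond, far longer than Ca²⁺ does. Biasing the coordination number addresses this, and independent replicas should expose slow loop movements. Charge scaling reduces the overbinding of divalent ions. Your standard-state and activity corrections will largely cancel between two equally charged ions, so they are unlikely to create a preference.

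The meaning of “bound” needs more care. An ion can touch the carboxylate or sit one water molecule away, and Mg²⁺ may favour the second arrangement more than Ca²⁺ does. Counting only direct contact could therefore change the ranking.

The weakest link is the last one. Confidence intervals describe sampling noise, but every replica shares the same parameters. Binding is a small balance between large dehydration and attraction terms, so each ion could be wrong by several kJ/mol, and those errors need not cancel. You could pass your 2 kJ/mol test very reproducibly with the wrong sign. Acetate lets you estimate this error, because it carries the same binding group and has measured, closely similar affinities for both ions.

Keep the protocol, with two changes. Count both direct and water-separated pairs as bound. Run both ions with acetate identically, and subtract its error against the experimental Mg²⁺/Ca²⁺ difference from your loop result, carrying the uncertainties through before applying your rule. I can't say your parameters are biased, but I am fairly sure the risk is too large to trust 2 kJ/mol uncalibrated.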